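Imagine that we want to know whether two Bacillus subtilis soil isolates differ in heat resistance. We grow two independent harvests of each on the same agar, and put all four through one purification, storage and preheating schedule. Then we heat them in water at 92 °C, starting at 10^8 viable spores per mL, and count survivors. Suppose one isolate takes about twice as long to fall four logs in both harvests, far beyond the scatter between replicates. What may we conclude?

Most of you would compare the four-log times and call the slower isolate more resistant. In this case you would be right.

Think about when that reading goes wrong. At this density and temperature, crude plate-grown B. subtilis spores take longer to kill than purified spores from the very same harvest. Nobody yet knows why. It means that a barely rinsed isolate set beside an extensively cleaned one can seem tougher simply because of its preparation. If that were our design, we would need survival curves at matched cleanup before saying anything about strains.

Now look at what we specified. All four harvests come off the same agar and receive the same purification. Storage, preheating and starting counts match as well. Unequal cleanup cannot explain this gap, and the gap repeats in independent harvests. We have no need for an extra experiment on crude spores, because our claim never crosses from one purity to another.

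So describe the growth and cleanup in your methods, and conclude that the slower isolate is more heat resistant under these conditions.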